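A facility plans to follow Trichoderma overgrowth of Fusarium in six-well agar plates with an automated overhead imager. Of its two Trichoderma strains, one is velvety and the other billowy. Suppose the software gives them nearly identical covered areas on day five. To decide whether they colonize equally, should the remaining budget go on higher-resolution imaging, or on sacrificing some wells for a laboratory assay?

The software marks each pixel as covered or uncovered, so its output is

area = covered pixels × area per pixel.

The quantity wanted is

amount = sum of the Trichoderma in the column beneath each pixel.

A thin film and a deep mat each mark a pixel once, while buried growth may not mark it at all. Smaller pixels might reveal a slight area difference, but they cannot supply the missing depth.

Heavier colonization at matching coverage is known, on thin evidence, from T. guizhouense in agar dual cultures. Whether it occurs in these wells needs checking.

To sum the columns, collect them all. Image three or four wells per strain, then harvest each whole Fusarium colony with its overgrowth and extract DNA. Run absolute qPCR with validated Trichoderma-specific primers and known standards:

copies per colony = copies per reaction × dilution factor × extract volume ÷ template volume.

Spores and dead cells count too, so repeat earlier if extra copies accompany sporulation. Spend the budget on this assay, and report it beside the existing areas.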